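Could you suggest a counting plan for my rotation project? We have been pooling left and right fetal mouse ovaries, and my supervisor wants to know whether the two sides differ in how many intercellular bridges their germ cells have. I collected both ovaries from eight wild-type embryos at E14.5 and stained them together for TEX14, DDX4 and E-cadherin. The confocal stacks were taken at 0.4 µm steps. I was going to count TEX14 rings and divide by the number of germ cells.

The usual approach is to count TEX14 rings per germ cell, and its flaw is that TEX14 accumulates after a bridge forms. Around E12.5 it misses about half of the bridges, so comparisons with older ovaries show a rise that can come from maturation alone. Comparisons across those ages, or between genotypes that might mature differently, need bridges counted by RacGAP and TEX14 scored separately.

Your ovaries, however, are all wild type at E14.5, when roughly nine in ten bridges carry TEX14, and each pair comes from one embryo. There is no early sample to undercount, so go ahead with the stacks you have.

1. Code the files so that you cannot tell left from right while scoring.
2. Choose sampling volumes from matching regions of each ovary, and use one rule for objects that cross the edges. Your 0.4 µm steps are fine for bridges about 1 µm wide.
3. Count every TEX14 ring, or bar in side view, that joins two DDX4-positive cells. Include partly labeled rings, and use the E-cadherin outlines to confirm each position in three dimensions.
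4. Count the germ cells in the same volumes.
5. Divide the bridge total by the germ-cell total to get one value per ovary.
6. Decode the files and subtract right from left for each embryo. Report the mean of the eight differences with its confidence interval, since the embryo is your unit of replication.

Label the result "TEX14-positive bridges per germ cell." Expect it to fall slightly below the full bridge count on both sides. The nine-in-ten figure rests on limited evidence and may vary with the antibody, so if you ever need absolute numbers, you can check it by co-staining a spare ovary for RacGAP. Your left-right comparison can proceed as planned.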